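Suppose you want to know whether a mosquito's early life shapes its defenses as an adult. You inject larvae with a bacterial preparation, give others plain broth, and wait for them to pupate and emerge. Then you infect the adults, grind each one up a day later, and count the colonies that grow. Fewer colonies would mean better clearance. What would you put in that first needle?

Adult counts seem to fall only when the larval stimulus survives metamorphosis. So although heat-killed bacteria look tidier, they can erase the effect you came to measure. Inject live E. coli, and expect loads to drop by more than half. Use an antibiotic-sensitive strain first and a resistant one for the challenge, so selective plates exclude leftovers. Then compare untreated, wounded, killed-cell and undegradable-bead groups. Beads can protect too, which suggests that lasting matters more than living. That idea has limited support, and those groups let you test it yourself.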